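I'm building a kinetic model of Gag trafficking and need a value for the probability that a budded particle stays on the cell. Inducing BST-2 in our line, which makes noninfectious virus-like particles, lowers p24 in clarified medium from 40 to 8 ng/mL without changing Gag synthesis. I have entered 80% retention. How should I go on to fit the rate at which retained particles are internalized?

Take out the 80% first, because any fitted rate will inherit its error. Much of your remaining 8 ng/mL could be capsid outside particles, so fivefold is only a probable lower bound on the change in particle release. Experience varies among laboratories, so measure this directly.

1. Set aside input from both media and ultracentrifuge equal volumes through 20% sucrose.
2. Assay the input, pellet and overlying liquid. Convert to amounts and make sure they balance, since pellet loss exaggerates restriction.
3. Find f, the share of input that pellets, for each condition.
4. Compute 5 × f(uninduced) / f(induced). Hypothetical shares of 0.8 and 0.2 would give twentyfold, meaning your model lets four times too many particles escape.
5. Verify the ratio against serial dilutions of the uninduced pellet on an immunoblot, checking that Gag processing matches.

Fit internalization using pellet antigen as the released-particle term, assuming comparable Gag per particle, and give free antigen its own term. If the two shares agree, keep fivefold as the release ratio.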